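An intervention is rarely as selective as its name, because the part that it alters may support several functions.

Take AMPK, an enzyme that senses cellular energy. When it is produced in bacteria, swapping one cysteine also prevents a self-phosphorylation that stabilises its drug-binding site, so a functional mutant seems deaf to drugs. The link may involve oxidation of the cysteine, but that is untested.

Or take the "TEAD-binding mutant" of the gene regulator YAP. It associates poorly with a second protein, SRF, as well. In mammary cells it abolishes responses that removing TEAD actually strengthens, so the label points to the wrong culprit.

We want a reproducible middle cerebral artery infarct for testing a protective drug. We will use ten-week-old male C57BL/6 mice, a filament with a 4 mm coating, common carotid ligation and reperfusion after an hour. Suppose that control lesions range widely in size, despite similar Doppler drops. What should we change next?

Match the parts:

- The cysteine swap and the YAP mutation correspond to the ligature and long coating.
- The intended target is middle cerebral flow.
- The lost phosphate and SRF contact correspond to posterior cerebral flow, which the probe doesn't report.

One difference matters. The extra loss affects only some animals, since about half lack a basilar route to the posterior artery. Their additional hippocampal and thalamic infarcts can roughly double the lesion, inflating both the mean and the scatter attributed to middle cerebral occlusion.

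Before adding animals, examine posterior sections, because evidence from different laboratories conflicts. Then make three changes together. Keep the common carotid open by working through the external carotid stump. Shorten the coating to about 1.5 mm, so that it clears the posterior artery's origin. Tie the pterygopalatine artery for the hour, since its collateral supply otherwise keeps infarcts variable. Confirm a flow drop of over 80%, recheck the posterior sections, and size the drug groups from this new pilot.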